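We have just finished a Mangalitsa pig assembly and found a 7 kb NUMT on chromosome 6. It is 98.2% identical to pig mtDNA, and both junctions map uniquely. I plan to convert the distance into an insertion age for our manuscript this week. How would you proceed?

Hold the date until that 98.2% is corroborated. Good junctions establish location, but assembly can apparently substitute mitochondrial bases inside, making a 90% copy look roughly five times younger.

Extract the same locus, by its flanks, from independent pig and wild boar assemblies. Align them all to one mitogenome and compare their percentages, since presence alone cannot validate your bases. If they agree, as most loci do, proceed. If yours is several points higher, rebuild it from long reads or amplicons anchored in the flanks, and date that sequence.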